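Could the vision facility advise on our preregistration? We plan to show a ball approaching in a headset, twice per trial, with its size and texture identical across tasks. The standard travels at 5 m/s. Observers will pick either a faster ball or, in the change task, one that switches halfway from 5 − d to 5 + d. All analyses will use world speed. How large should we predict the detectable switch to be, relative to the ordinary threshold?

The ball's appearance can affect its apparent speed, but you have matched that across tasks.

Your prediction depends more on the fact that the changing stimulus brackets the fixed one. Each end of a bracket is a clue in its own right, and lies only half the total width from the middle. Reporting the width therefore makes normal performance sound poor.

If observers compare final speeds, they succeed once d reaches their ordinary threshold, Δ, so the full switch will be 2Δ. If they compare how much each ball changed, independent noise predicts about 1.4Δ. Either could be mistaken for a weakness in seeing changes of approach speed, especially if divided by the slower starting speed. Evidence on which strategy people adopt is thin, so don't commit to one.

Preregister the between-interval fraction, (end speed − 5)/5, as the threshold to compare with Δ/5, taking both at the same percentage correct. Predict that d/Δ will fall between about 0.71 and 1 if sensitivity is equal, and estimate it within observers with a confidence interval. List the full switch as a secondary measure, and state that you will infer an added cost only if the interval for d/Δ lies wholly above 1.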